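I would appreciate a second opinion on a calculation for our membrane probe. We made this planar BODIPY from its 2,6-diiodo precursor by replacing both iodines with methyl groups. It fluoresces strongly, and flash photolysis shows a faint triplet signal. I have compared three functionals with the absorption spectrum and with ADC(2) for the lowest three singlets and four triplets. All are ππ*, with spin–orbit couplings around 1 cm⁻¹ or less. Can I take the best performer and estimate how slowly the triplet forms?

Yes, go ahead with the benchmark you have. A comparison confined to low states becomes misleading when iodine sits directly on the π system. In such dyes, high-lying excitations from iodine's lone pairs provide the strong spin–orbit coupling, and a functional can fit the spectrum while putting those charge-transfer states much too low. Your synthesis replaced both iodines, so the probe has neither iodine lone pairs nor C–I antibonding orbitals, and there are no such states to search for.

Choose the functional that best reproduces the ordering and gaps of S1 and the nearby triplets. Optimize those states, recompute the gaps and couplings at the relaxed geometries, and estimate the crossing rate with a standard golden-rule calculation. Include vibrational contributions to the coupling, as is usual when the direct term is small. Then compare that rate with the total decay rate from the fluorescence lifetime to estimate the triplet yield.

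You can take the weak couplings at face value. They are consistent with bright emission and a faint triplet signal.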